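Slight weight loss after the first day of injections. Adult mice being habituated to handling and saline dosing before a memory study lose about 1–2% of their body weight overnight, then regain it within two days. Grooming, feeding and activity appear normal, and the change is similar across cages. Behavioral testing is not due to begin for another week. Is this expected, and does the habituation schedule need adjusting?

Yes, this is expected, and the schedule doesn't need adjusting. A 1–2% dip is only about 0.25–0.5 g in a 25 g mouse, within normal daily variation and consistent with the mild stress of first injections. Quick recovery and normal behavior suggest they are coping well.

For the remaining week:

- Weigh at the same time each day, before injecting, since time of day alone can shift weight this much.
- Match the study's route, volume and handler, and alternate injection sides.
- Pick mice up by tunnel or cupped hands, which causes less anxiety than tail handling.

Ask veterinary staff to look at any mouse that keeps losing weight for several days, drops more than about 5%, or becomes hunched or inactive. Otherwise, start testing as planned.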